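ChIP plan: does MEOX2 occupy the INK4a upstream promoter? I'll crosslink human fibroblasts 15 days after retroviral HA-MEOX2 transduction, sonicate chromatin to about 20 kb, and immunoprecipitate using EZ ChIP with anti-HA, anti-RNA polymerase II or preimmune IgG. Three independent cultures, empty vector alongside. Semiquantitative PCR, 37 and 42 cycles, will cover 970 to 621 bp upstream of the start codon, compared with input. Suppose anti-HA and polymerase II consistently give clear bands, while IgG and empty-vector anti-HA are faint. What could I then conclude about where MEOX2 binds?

Let's first ask whether the band reflects real enrichment. At 37 to 42 cycles, PCR can amplify traces and plateau, but consistently faint IgG and empty-vector lanes argue against bead or antibody background. Overexpressed MEOX2 could still associate broadly with chromatin, and we have no distant negative locus to check that. The polymerase II band doesn't test it either.

Now let's draw our 350 bp amplicon on a 20 kb fragment. MEOX2 bound anywhere on that fragment brings the amplicon down with it. Because breakpoints vary, the binding site could lie up to roughly 20 kb away on either side. That window covers the INK4a gene body and reaches toward the ARF promoter. To assign binding to the upstream promoter, we need resolution of about a kilobase, so our fragments are at least twentyfold too long.

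We could conclude that overexpressed HA-MEOX2 associates, directly or indirectly, with chromatin somewhere in or around the INK4a locus. We could not place it at −970 to −621, or even at the promoter. For that, we should shear to 200 to 500 bp, confirm the size after reversing crosslinks, and use tiled qPCR to look for a promoter peak above flanking and distant negative regions.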